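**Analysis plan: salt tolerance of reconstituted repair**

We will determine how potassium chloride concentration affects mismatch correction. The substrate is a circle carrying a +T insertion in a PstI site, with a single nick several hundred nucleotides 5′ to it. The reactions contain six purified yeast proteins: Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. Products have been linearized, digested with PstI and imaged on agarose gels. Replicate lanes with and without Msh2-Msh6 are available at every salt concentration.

The customary first choice is to subtract the lane without Msh2-Msh6 from the complete reaction, and we will do so.

That choice fails when Mlh1-Pms1 nicks the insertion-bearing strand close to the mispair. Because PstI can nick the opposite strand of an unrepaired site, fragments then appear without synthesis, and a control lacking only polymerase is required. Our six proteins do not include Mlh1-Pms1, and the starting nick is too distant to complete a break. Removing Msh2-Msh6 can also inflate background by freeing polymerase δ to displace strands, but polymerase ε does not displace them. The existing controls are therefore suitable, and they account for nonspecific Exo1 excision followed by resynthesis.

For each lane, percent cleaved will be 100 times the summed fragment intensity divided by the combined intensity of fragments and full-length linear DNA. Within each replicate, we will subtract the control at the same salt concentration. We will plot the mean difference and its spread against potassium chloride concentration as Msh2-Msh6-dependent repair, and tabulate the uncorrected values alongside.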